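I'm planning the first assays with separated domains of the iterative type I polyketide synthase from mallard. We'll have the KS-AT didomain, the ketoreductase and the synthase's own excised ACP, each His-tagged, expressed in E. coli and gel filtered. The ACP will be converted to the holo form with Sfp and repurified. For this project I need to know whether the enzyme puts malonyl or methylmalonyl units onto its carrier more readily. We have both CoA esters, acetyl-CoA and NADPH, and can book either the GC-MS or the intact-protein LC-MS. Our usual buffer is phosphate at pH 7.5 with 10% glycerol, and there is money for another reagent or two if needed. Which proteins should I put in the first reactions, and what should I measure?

You want to compare transfer onto the carrier, so the natural experiment is KS-AT plus holo-ACP and an extender CoA, followed by intact-protein LC-MS. The ketoreductase and NADPH act later, and acetyl-CoA would invite condensation that consumes the species you want to see. GC-MS of products would mix loading preference with downstream selectivity.

The practical worries seem manageable. Malonyl and methylmalonyl add about 86 and 100 Da, easily distinguished on a small ACP. Online desalting handles phosphate and glycerol. Residual Sfp could load acyl-CoA onto leftover apo-ACP, but full conversion and repurification largely remove that route.

The more important question is whether this AT does the loading. The familiar didomain assay comes from synthases with an active transferase built in. Your enzyme is an animal iterative synthase, related in architecture to animal fatty acid synthase, which also loads its own carrier. Nothing you describe suggests an inactive AT or a missing partner, so I wouldn't buy a separate transferase. Adding one would impose its preference on your answer.

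That relationship does matter for timing. Transferases of the fatty acid synthase kind can load and unload rapidly, so a long incubation may give similar occupancies despite different rates. There is also the expression host to consider. E. coli FabD is a very active malonyl transferase, although affinity purification and gel filtration should separate it well from the much larger didomain. Carryover with the ACP, or ACP self-acylation, would show up when KS-AT is omitted.

I would start with only dilute KS-AT and excess holo-ACP, supplying an equimolar mixture of malonyl-CoA and methylmalonyl-CoA in your usual buffer. Acid-quench a short time course, beginning within seconds, and measure holo-, malonyl- and methylmalonyl-ACP by intact-protein LC-MS. The ratio of initial formation rates gives the preference. Run a matched reaction without KS-AT, and dilute the enzyme enough that your earliest points show low conversion. I'm fairly confident this will answer your question with the proteins you already have.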